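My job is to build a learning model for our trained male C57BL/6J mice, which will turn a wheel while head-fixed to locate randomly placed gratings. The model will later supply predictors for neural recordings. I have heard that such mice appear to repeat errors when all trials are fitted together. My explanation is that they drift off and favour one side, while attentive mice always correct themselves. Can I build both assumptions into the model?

I cannot fix either assumption in advance. Disengagement is the likely source of the repetition, but biases that differ between sessions may contribute. Trials classed as engaged do lean toward switching, yet removing repetitive runs could produce some of that. A mistaken learning rule would carry into every neural predictor.

I will first regress each mouse's choices on bias, contrast and seven lags of rewarded and unrewarded choices, coded +1 for right and −1 for left. Then I will fit a GLM-HMM, a hidden Markov model of choice, using stimulus and bias inputs. States with steep psychometric curves count as engaged. Using a posterior threshold of 0.8, I will sort current and past trials by state, preserve the original lags, and report the refitted weights beside the pooled ones.

The same procedure, run on simulated mice with changing states but no history effects, will show how much switching the analysis manufactures. I will allow side bias to vary over time, and add an error-driven switching rule only if real switching exceeds that benchmark.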